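Equal calcium peaks in APOE3 and APOE4 astrocytes might suggest that genotype is irrelevant. However, the customary wash into serum-free saline raises the APOE3 peaks to APOE4 levels within minutes, probably through loss of lipoproteins. Cells respond to preparatory steps, and repeating the experiment faithfully only repeats the distortion.

Exercise.

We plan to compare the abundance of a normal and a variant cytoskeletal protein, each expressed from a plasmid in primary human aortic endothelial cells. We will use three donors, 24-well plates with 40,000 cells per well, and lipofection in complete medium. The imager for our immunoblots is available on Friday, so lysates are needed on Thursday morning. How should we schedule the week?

Solution. First find the step that the cells might respond to. For the astrocytes it is a wash, and here it is the arrival of plasmid DNA, which probably engages an innate defence that suppresses expression. Both bands may sink towards background, concealing a real difference in all three donors. Serum can simply be left with the astrocytes, but DNA must enter these cells, so the timetable has to allow for blocking the defence and then releasing it.

The TBK1/IKKε inhibitor MRT67307 boosts transgene protein roughly four- to fivefold in complete medium. Check the dose beforehand for each new donor, titrating from zero to 5 µM. Seed on Monday. On Tuesday morning, add inhibitor, normally 5 µM, followed by complexes carrying 100 ng DNA per well (2.5 µg per million cells). Four hours later, rinse and replace the inhibitor. Wash it out on Wednesday morning and lyse on Thursday morning, keeping the timing identical for both constructs.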